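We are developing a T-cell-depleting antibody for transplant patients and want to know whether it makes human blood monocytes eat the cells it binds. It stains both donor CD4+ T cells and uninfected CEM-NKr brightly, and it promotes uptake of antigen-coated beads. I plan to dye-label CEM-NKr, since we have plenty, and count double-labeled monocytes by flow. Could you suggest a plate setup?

Build the plate around the donor CD4+ T cells. A monocyte must wrap around its target, and CEM cells exceed it in size, while primary T cells are smaller. The line could leave you at baseline with a perfectly useful antibody. Your beads are far smaller than either cell, so they cannot settle this.

Purify the T cells by negative selection and label them. Incubate 30,000 per well for 30 minutes at 37°C with your antibody, a matched irrelevant antibody, or none. Try 0.05–1 µg/mL initially. Add 90,000 monocytes carrying a second dye, incubate for three hours, wash, and stain surface CD3 to flag adhering targets. Gate using the antibody-free wells. Report the percentage of monocytes with target dye and no surface CD3, less the irrelevant-antibody percentage.

I am extrapolating from HIV-infected targets, where labs have had mixed outcomes and size is only the probable cause. Include CEM-NKr in your first dose and time pilot to see whether the restriction holds for you.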